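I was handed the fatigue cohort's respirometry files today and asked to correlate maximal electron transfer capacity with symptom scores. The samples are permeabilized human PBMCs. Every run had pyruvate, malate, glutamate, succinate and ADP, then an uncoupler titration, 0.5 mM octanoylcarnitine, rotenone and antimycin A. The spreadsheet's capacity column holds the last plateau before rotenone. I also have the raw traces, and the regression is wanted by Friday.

The octanoylcarnitine went in after uncoupling, where it can lower PBMC respiration. That column may therefore understate capacity, perhaps unevenly between donors. I'll re-extract the uncoupled plateau just before that injection, subtract the antimycin-resistant rate, and use those values in the regression. The effect is thinly documented and its size unsettled, so I'll inspect each trace and request a vehicle control. If we want fatty acid oxidation too, it needs a parallel, coupled run with ADP and low malate. These late injections cannot measure it.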